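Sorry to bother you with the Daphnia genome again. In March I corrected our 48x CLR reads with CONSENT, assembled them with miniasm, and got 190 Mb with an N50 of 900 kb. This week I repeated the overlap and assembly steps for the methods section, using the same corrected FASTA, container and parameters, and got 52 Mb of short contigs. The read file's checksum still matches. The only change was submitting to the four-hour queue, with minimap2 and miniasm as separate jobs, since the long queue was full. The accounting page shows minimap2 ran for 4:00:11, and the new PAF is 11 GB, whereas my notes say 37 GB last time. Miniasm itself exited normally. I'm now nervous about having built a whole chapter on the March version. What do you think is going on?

Almost certainly, minimap2 was killed at the four-hour limit, and your March assembly is fine. A runtime of 4:00:11 and a PAF less than a third of its former size both point to that. Minimap2 writes overlaps as it goes, and miniasm has no way of knowing that the file is incomplete, so it assembled what it had and exited normally. With most overlaps missing, you would expect a small, fragmented assembly.

To confirm this and reproduce the March result:

1. Check the job's final state. On Slurm, sacct -j JOBID --format=State,Elapsed,Timelimit should show TIMEOUT. The minimap2 log will also lack the closing "Real time" line that a finished run prints.
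2. Discard the partial PAF and rerun minimap2 on the long queue, since it cannot resume. Scaling by file size suggests about 13 to 14 hours, but output is uneven, so request 24 with the same threads, or use the March runtime plus a margin.
3. Make miniasm depend on success, using --dependency=afterok:JOBID on Slurm. It also helps to write the PAF under a temporary name and rename it only when minimap2 exits cleanly.
4. Check that you get about 37 GB of overlaps, 190 Mb of contigs and an N50 near 900 kb. Tiny differences would be no cause for concern.

If the long queue stays full, more threads may get you under four hours, provided you can use at least four to five times as many. Otherwise, wait for the slot, since splitting the reads into chunks changes the procedure you are trying to document.

Meanwhile, keep a read-only copy of the March assembly and run the repeat in a separate directory. Record the commands, container version and read checksum for your methods. Nothing in this week's run counts against the chapter, so you can keep writing while the job waits.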